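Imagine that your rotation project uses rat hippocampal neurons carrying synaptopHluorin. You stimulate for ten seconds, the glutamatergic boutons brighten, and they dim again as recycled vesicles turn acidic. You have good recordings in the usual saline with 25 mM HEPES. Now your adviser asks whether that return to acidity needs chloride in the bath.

Most of you would substitute gluconate, hold HEPES constant, and blame any lingering fluorescence on missing chloride. But removing chloride makes final pH sensitive to the buffer a vesicle swallows, probably because pumping stalls early. Drop to 5 mM HEPES, or use methanesulfonate, and that lingering signal can disappear. The evidence is limited, so try all three anions at both 5 and 25 mM HEPES. Time acidification by quenching surface fluorescence with acid right after stimulation and following the protected signal. Claim only what holds throughout, which you should expect to be slower acidification.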